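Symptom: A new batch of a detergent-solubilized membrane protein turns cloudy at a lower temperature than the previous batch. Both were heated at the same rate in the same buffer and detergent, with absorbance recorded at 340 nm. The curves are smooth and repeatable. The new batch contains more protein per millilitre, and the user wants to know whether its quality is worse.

The usual first move is to add detergent until the new sample has the old detergent-to-protein ratio. This can overcorrect. More protein at fixed detergent tends to lower the midpoint, but more of both can lift it above the original value. Detergent seems to keep protecting even when micelles are already plentiful, so a poor batch could end up looking good.

1. Write down protein molarity, detergent molarity and detergent divided by protein for each sample. For LDAO, 1% is roughly 43 mM.
2. From one batch, make a fivefold protein series at constant detergent and an eightfold series of both components at constant ratio. Do not skip either, since their slopes can have opposite signs.
3. Examine unheated samples for oligomers and check their circular dichroism spectra. Equal ratios do not guarantee equal folding.
4. Scan each series at several rates from 0.5 to 5°C/min, subtracting blanks with the same detergent content. Expect faster ramps to raise the midpoint.
5. Fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], with baseline A0, amplitude ΔA, midpoint Tm and width w. Assign no midpoint to a trace without a transition.
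6. Plot Tm against concentration and rate. Select a low protein concentration giving good folding, a finished transition and linear trends. For a barrel in LDAO, try 5 µM, 1% and 1°C/min.
7. Rerun both batches with all three settings identical, and confirm with independent preparations and a circular dichroism melt at 215 nm. Scattering midpoints may lie several degrees lower, and neither measures equilibrium stability if aggregation is irreversible.

Suspect the batch only if the gap survives. These concentration effects are known from one β-barrel in one detergent. Your series may run differently with helical proteins, bilayers or a denaturing detergent.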